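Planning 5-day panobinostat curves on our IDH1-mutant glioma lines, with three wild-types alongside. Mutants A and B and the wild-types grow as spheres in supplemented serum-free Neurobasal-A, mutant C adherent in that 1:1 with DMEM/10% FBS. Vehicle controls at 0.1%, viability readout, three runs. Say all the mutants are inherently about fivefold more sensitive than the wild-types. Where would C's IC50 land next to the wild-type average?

C is the only line that sees serum, so the question is whether its medium could shift the IC50 enough to hide a fivefold difference. The 1:1 mix gives 5% FBS. Panobinostat is roughly 90% bound in undiluted human plasma, and scaling that down suggests about a third bound in your mix, or a shift of around 1.5-fold at most. The real difference is probably smaller, because the usual B-27-type supplements already put albumin in the sphere medium.

Attachment and serum can also change growth rate and cell state, but five days gives both formats time to respond, and a monolayer, if anything, tends to be easier to kill than spheres. Erasing the gap would take a full fivefold loss of potency, and nothing here suggests one. A and B also share the wild-types' medium, so the genotype comparison doesn't rest on C.

I'd expect C's IC50 to land clearly below the wild-type average, at roughly a fifth of it and in the same range as A and B.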